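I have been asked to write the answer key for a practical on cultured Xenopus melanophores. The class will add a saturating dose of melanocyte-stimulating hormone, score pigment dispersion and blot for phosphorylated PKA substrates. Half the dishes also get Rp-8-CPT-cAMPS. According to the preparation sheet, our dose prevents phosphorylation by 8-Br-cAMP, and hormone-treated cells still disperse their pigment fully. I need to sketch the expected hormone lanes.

Full dispersion tells me only that enough PKA remains active to move pigment. The lysate includes all the other PKA pools, which may have nothing to spare, and the antagonist evidently gets into the cells. I will therefore draw the hormone-plus-antagonist lane between basal and hormone alone. Students can subtract basal from both hormone lanes, divide the inhibited increase by the uninhibited one, and subtract that ratio from one to get fractional inhibition. I am borrowing this expectation from smooth muscle, so I will run the blot myself before class.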